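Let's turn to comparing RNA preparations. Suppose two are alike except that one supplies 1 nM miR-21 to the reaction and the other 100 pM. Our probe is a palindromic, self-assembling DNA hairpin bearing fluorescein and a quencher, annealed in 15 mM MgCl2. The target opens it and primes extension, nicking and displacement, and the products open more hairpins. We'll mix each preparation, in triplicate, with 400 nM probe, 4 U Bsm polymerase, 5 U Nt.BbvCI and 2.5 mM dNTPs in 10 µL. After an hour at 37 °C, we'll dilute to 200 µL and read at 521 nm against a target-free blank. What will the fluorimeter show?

We begin with the closed hairpin, which holds fluorescein beside its quencher and gives little light. Each opening separates the two, and extension, nicking and displacement then make products that open further probes. In 10 µL we have 4 pmol of probe and either 10 fmol or 1 fmol of miR-21. Direct binding could open only 0.25% or 0.025% of the hairpins, so nearly all the useful signal comes from amplification, and the richer preparation starts with ten times as many reaction centres.

We might wonder whether an hour lets both reactions run out of probe, erasing that head start. For this to happen, even the 100 pM sample would have to open about 4,000 hairpins per target, which means roughly twelve doublings at five minutes each. Feedback makes large gains possible, but each round must open a stable stem and then be extended and nicked. Bsm works well below its optimum at 37 °C, and nicking enzymes turn over slowly, so growth should fall away from exponential as substrate accumulates. Complete exhaustion from the lower input is therefore unlikely, although the higher input may be starting to level off. That would narrow the gap while preserving its direction.

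Incomplete quenching and any target-independent priming through the palindromic ends will also appear in our blank, giving a baseline common to both preparations. The twentyfold dilution treats all tubes alike and leaves 20 nM total fluorescein, which is comfortably measurable. Because the response is nonlinear, we would need a standard curve to turn intensities into concentrations.

We should therefore see the strongest emission at 521 nm from the 1 nM preparation, a weaker signal from the 100 pM preparation, and the lowest from the blank, with the two preparations probably differing by considerably less than tenfold.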